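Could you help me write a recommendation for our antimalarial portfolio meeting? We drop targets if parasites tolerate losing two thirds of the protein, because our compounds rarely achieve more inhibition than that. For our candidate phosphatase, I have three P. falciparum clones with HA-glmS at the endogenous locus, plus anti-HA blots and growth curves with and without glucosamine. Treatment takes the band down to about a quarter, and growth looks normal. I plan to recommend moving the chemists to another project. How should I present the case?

Hold the recommendation until you know what that quarter is a quarter of. Your rule concerns normal protein levels, but inserting the cassette can change expression even without glucosamine. If your clones start at three times normal, treated parasites still have three quarters of the usual amount, and your threshold was never tested. Anti-HA cannot reveal this because the parent has no tag.

1. Grow the parent and all three clones with and without glucosamine, in at least three biological replicates.
2. Quantify the phosphatase in stage-matched harvests with an antibody to the native protein or targeted mass spectrometry, normalising for loading.
3. Calculate B = untreated clone / untreated parent and r = treated clone / untreated clone. The fraction of normal remaining is W = B × r. Give each with its uncertainty.
4. Follow growth for three cycles, checking that glucosamine affects neither growth nor expression in the parent.

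If W is convincingly at or below one third and growth matches the parent, your rule applies, although the enzyme could still be essential. Otherwise, present the target as unresolved and request stronger depletion or conditional deletion.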